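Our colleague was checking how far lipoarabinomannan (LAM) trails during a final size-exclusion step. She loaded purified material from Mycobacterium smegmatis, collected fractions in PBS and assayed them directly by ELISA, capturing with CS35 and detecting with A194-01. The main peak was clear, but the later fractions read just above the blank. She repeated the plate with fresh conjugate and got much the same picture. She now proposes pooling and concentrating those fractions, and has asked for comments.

Pooling would sacrifice the resolution she needs, and fresh conjugate could not address the likely limitation. Native LAM carries succinate and other esters that appear to keep these antibodies off many arabinan ends. After mild deacylation, this sandwich can saturate at close to tenfold lower concentrations. Ester content may differ in her organism, so I recommend a pilot on leftover starting material.

She should add one volume of 0.5 N NaOH, try two hours at 37 °C, neutralize with equimolar acid and desalt. A companion sample should receive the acid and base as a neutral mixture. Once both are adjusted to equal recovered carbohydrate, full dilution curves will give the gain as companion EC50 divided by treated EC50. For her faint fractions, she must also confirm a lower detection limit, using three standard deviations above the average blank.

If it improves, she should treat fraction aliquots and standards identically. Treatment belongs after the column, because removing lipids can change elution. She should also retain antibody capture, which tolerates the loss of anchor lipids, whereas direct coating would make the treatment look harmful.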